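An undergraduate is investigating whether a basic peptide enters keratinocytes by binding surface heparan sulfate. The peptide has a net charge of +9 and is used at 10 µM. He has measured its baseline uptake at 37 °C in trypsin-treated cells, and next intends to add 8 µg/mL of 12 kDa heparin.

**Must uptake fall?**

No. There are 10 ÷ (8/12) = 15 peptides per chain, but only about 55/9 ≈ 6 sites, judging by charge. Such excess can boost uptake severalfold, probably through endocytosed aggregates.

**What should he run instead?**

He should titrate across 20 µg/mL, where sites match peptide, to 60 and beyond, where competition is expected. Ratios cannot predict direction, because low doses sometimes inhibit and labs obtain different results.

**What would implicate aggregates in a rise?**

Light scattering would show particles, short fragments would give no boost, and heparin would inhibit at 4 °C against chilled controls.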